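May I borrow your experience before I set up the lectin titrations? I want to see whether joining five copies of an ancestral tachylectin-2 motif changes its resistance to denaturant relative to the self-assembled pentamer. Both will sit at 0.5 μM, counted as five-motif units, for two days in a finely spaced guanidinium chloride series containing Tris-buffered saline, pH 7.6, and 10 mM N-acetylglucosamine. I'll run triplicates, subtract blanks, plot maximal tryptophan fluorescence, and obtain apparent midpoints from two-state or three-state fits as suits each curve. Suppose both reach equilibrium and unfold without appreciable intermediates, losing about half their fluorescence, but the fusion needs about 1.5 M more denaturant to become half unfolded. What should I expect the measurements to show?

I first ask whether the two samples are matched. Counting five-motif units gives 2.5 μM motif in each, with essentially equal tryptophan content and numbers of sugar sites. The pentamer dissociates as it unfolds, so its midpoint depends on protein concentration, whereas the fusion's should not. That difference does not cancel, but it is part of what joining the motifs does. Likewise, N-acetylglucosamine stabilizes both folded forms, perhaps unequally, so I would quote both concentrations with the result.

Could choosing models separately manufacture a difference? It could matter if an intermediate produced a shoulder and I compared one partial transition with a whole one. Here there are no appreciable intermediates, so a third state would add nothing. With closely spaced points and a twofold signal change, I would expect model choice to move a midpoint by roughly 0.1 M, far short of 1.5 M.

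I therefore expect two single sigmoidal transitions, each falling to about half its starting fluorescence, with the fusion's midpoint about 1.5 M higher in guanidinium chloride. Two-state fits should give adequate apparent midpoints for both, although the pentamer's curve may be somewhat asymmetric. The shift should be obvious in the raw plots and would show that the fusion resists denaturant better under these conditions.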